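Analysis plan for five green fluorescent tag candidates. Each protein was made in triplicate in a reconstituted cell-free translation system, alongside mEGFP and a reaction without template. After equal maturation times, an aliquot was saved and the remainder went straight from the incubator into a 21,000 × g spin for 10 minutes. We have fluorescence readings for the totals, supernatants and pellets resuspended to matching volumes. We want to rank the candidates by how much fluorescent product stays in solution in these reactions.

The ordinary supernatant fraction will be used. That measure can mislead when cells are sonicated, because bright aggregates may be dispersed too finely to pellet. Reports of this bias are mixed, so any later work in cells should check it against mild detergent extraction. These reactions contained no cells and were spun directly, so nothing was sonicated. We will subtract the no-template background, calculate S/(S + P) from the supernatant and pellet signals, and confirm that their sum approximates the total. Differences within replicate variation will count as ties.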